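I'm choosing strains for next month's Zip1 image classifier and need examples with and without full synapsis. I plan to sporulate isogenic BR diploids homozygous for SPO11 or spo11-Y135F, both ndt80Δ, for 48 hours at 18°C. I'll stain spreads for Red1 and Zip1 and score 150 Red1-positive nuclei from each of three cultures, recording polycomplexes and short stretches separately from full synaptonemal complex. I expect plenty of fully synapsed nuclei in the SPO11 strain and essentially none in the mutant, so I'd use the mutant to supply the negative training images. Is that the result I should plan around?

Spo11-Y135F lacks the catalytic tyrosine needed to make meiotic double-strand breaks, and normal synapsis in budding yeast depends on the recombination those breaks start. The issue is whether these conditions could erase the expected contrast.

Cold can soften the phenotype of a partly functional protein, but it cannot replace the chemical group that attacks DNA. Prolonged ndt80Δ arrest gives Zip1 more time to accumulate, and without breaks it should mainly form foci, polycomplexes and occasional short stretches. These could be mistaken for synapsis under loose scoring, but they are being recorded separately. Rare nuclei with more extensive Zip1 would not overturn the overall result.

The positive strain might instead disappoint because BR meiosis is slow and asynchronous, particularly at 18°C. However, 48 hours gives substantial time, and ndt80Δ holds cells at pachytene once they arrive, so fully synapsed nuclei should accumulate. Scoring Red1-positive nuclei removes cells that never entered meiosis, while the shared arrest prevents the mutant from escaping prophase early. The strains are otherwise isogenic, and 450 nuclei each are ample for so large a difference.

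For training, the remaining difference is that polycomplexes will probably be much commoner in the mutant, so a classifier could learn to recognise those aggregates instead of missing synapsis. The planned scoring already provides the labels needed to deal with this.

The expected result is sound to plan around, with fairly high confidence: plenty of full synapsis in SPO11 and essentially none in spo11-Y135F. Go ahead with the mutant as the source of negatives, assigning labels from each nucleus's score so that incompletely synapsed SPO11 nuclei also count as negative.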